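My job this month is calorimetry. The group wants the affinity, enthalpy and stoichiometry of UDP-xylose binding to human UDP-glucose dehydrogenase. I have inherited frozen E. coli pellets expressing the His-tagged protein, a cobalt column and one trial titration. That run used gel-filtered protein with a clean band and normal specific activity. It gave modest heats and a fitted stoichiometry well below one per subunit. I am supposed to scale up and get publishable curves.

A titration assumes that the sites start empty, and these probably did not. Enzyme from E. coli arrives with roughly three quarters of its subunits holding UDP-4-keto-xylose, a mimic of my ligand. Salt, dialysis and gel filtration leave it there. In kinetics it causes a lag and inflated Km values, and in my calorimeter I would be measuring leftover sites and displacement. Normal specific activity is no reassurance, since maximal turnover hardly changes. Adjusting the fitted concentration would just hide the problem.

So I need to empty the sites first. My phosphate buffer will be 50 mM Na/K phosphate, pH 7.8.

1. I will load the column and wash to baseline three times, using phosphate with 300 mM NaCl and 5 mM imidazole, then phosphate with 1 M NaCl, then phosphate with 10% glycerol.
2. I will switch to 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, and keep going until the 260 nm peak is over. This is the step that matters. I will prepare 20 column volumes initially, with no glycerol, because it ties up borate and drops the pH.
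3. I will elute in phosphate with 300 mM imidazole and dialyze thoroughly.
4. I will scan an aliquot at about 7 mg/mL, boil it for a minute, cool it, spin it and scan the supernatant. At 1 cm, nucleotide molarity is supernatant A262/9,820, and subunit molarity is (original A280 − supernatant A280)/50,600. Unless their ratio is near zero, I need more borate washing.
5. I will mix 100 nM enzyme with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, watching 340 nm by stopped flow. There should be no lag, and five minutes beforehand with 1 µM UDP-xylose should bring one back.

Only then will I dissolve the ligand in dialysate and titrate.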